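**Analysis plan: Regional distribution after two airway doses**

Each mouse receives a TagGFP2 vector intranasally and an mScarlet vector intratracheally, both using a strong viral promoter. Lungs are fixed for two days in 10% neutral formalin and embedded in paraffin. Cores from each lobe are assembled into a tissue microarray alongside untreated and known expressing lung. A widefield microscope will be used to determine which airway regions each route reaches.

We will image both reporters' native fluorescence before any immunostaining. One array section will be dewaxed, rehydrated, mounted in DAPI antifade and compared with its untreated cores at matched exposures. These proteins can stay visible when abundant, whereas staining takes two days and its heat retrieval may extinguish them. Because survival is inconsistent across laboratories, even with strong expression, we will validate the known positive cores against an immunostained adjacent section. Faint or dark cores will be classified only after staining.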